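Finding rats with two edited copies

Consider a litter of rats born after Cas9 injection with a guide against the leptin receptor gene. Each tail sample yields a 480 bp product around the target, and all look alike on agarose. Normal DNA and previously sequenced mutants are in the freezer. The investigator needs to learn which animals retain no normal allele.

Reamplify with a wild-type primer ending beside the PAM, and sequence animals giving no band. Ordinary conditions can miss them, since Taq tolerates small indels at 1.5 mM MgCl₂.

Establish selectivity beforehand on known mutants, including single-base changes, by varying both annealing temperature and magnesium. Hotter annealing in master mix may suffice over 16–30 cycles, but outcomes vary among laboratories and need local confirmation. Titrate MgCl₂ from 0.75 to 1.5 mM, stepping finely through 0.8–1.0. There, a slim window can keep mutants blank after 40–45 cycles yet expose about 1% wild type. Require reproducible wild-type amplification.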